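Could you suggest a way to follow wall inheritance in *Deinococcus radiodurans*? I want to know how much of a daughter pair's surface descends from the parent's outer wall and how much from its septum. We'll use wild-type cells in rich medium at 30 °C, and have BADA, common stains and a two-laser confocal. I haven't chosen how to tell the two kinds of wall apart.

Tracing two materials requires a starting mark that distinguishes them. It's tempting to predict that mark from how much of each is being made, but synthesis produces signal only where the probe actually incorporates. A wrong guess about the starting pattern carries through to every later assignment.

You might expect the growing, double-layered septum to take the most BADA, and so call the brightest patches on the daughters septal. That would reverse the ancestries. In this species a half-hour pulse labels the periphery and leaves septa essentially blank, an observation that remains unexplained.

That contrast is the mark you need, once a membrane stain makes the blank wall visible. Incubate exponential cells with 30 µM BADA for 30 minutes, adding 15 µM Nile Red halfway through. Wash, and confirm in an aliquot that outlines are green and septa red only. Return the rest to the incubator for one measured doubling, roughly 130 minutes, since two-laser time-lapse imaging can arrest growth.

Then choose 40–50 newly separated, symmetric pairs across independent cultures. Fit ellipses to their membrane outlines and measure the outer arcs, leaving out the new septum. As long as BADA stays where it was incorporated, assign green arcs to the parent's outer wall and red-only arcs to its septum.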